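Reagents act only where they can get in, so sheltered material gives falsely low answers. I've just read that nematode larvae need their cuticles partly digested before antibodies can stain the cells inside. For unknown reasons, strains need very different digestion times, and a fixed time can leave some looking negative.

Likewise, peroxide links exposed cysteines in a protein but can leave buried ones largely untouched for days, probably because the folded chain excludes it. In neither case would repeating the same treatment expose the mistake.

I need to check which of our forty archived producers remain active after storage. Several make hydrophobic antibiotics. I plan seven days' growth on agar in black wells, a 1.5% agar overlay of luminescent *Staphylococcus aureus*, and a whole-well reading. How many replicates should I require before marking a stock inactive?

My targets are sheltered too, with agar in place of cuticle or fold. Reporter at the well's edge can stay alive and luminous, probably because hydrophobic compounds hardly diffuse that far. Every replicate could agree, and I'd throw out a sound stock.

So the format comes before the number. Having no need to embed the cells, I'll add them in broth, 100 µL at 5 × 10^5 CFU/mL. Then I'll run triplicates, read at 24 and 48 hours. Because competition also dims wells, "active" will mean no brighter than the blank mean plus four standard deviations. Stocks that miss this will get an extract test before disposal, since weak producers escape even the broth screen.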